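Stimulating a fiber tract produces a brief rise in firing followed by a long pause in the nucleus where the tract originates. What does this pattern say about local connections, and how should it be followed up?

The pattern suggests recurrent inhibition: spikes travel antidromically into axon collaterals and recruit inhibition within the nucleus, as with motoneurons and Renshaw cells. The brief rise may simply be antidromic invasion. If it also occurs in cells that aren't invaded, it suggests recurrent excitation or electrical coupling. However, afterhyperpolarization can also cause a pause, and incoming fibers in the tract could produce either phase.

I would follow up in this order:

- Classify the early spikes. Antidromic spikes have a nearly fixed latency, follow brief trains at 100 Hz or more, and collide with spontaneous spikes. Synaptically driven spikes jitter and survive the collision test.
- Stimulate just below the threshold of the recorded cell's axon. A pause on trials with no preceding spike points to the network and excludes that cell's afterhyperpolarization. Start with 0.1 ms pulses every 5 to 10 seconds and about 50 trials per intensity.
- Block inhibition locally. In slices, use 10 µM gabazine, or 1 µM strychnine where glycine is likely. For pauses lasting hundreds of milliseconds, also try a GABA-B antagonist.
- Block excitation with 10 µM NBQX and 50 µM D-AP5. Losing the pause supports a glutamatergic relay through interneurons, whereas surviving inhibition suggests directly stimulated inhibitory axons. If the projection is cholinergic, use nicotinic antagonists.
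- Record whole-cell, holding near -70 and 0 mV with a low-chloride cesium internal to separate excitation from inhibition. Inhibition that lags by a few milliseconds fits an extra synapse.

The hardest alternative to exclude is activation of incoming fibers, because their pharmacology can match that of collaterals. Selective optogenetic stimulation of the projection neurons is the cleanest test. Otherwise, use paired recordings, or lesion the source of the incoming fibers and let them degenerate.

Before collecting more data, sort your existing trials by whether the cell fired early. An equally deep pause in both groups is already good evidence for a circuit effect.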